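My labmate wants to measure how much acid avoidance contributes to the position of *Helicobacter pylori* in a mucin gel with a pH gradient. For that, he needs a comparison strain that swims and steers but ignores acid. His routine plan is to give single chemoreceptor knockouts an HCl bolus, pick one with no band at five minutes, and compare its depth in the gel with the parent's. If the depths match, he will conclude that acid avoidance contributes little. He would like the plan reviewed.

Choose the comparison strain by filming its first seconds at a minute, continuous acid source, with double knockouts among the candidates. The gel experiment depends on this choice more than on anything else.

His screen would select the TlpB knockout, which makes no band but still flees acid within seconds. He would then be comparing two strains that both avoid acid, and matching depths would say nothing about the value of avoidance. Picking another single knockout is no solution. In strain PMSS1 all of them flee, and escape disappears when TlpA and TlpD are both removed.

I recommend this sequence.

1. Gather the parent, ΔcheW, the single knockouts and ΔtlpA ΔtlpD in one background.
2. Prepare swimming cultures at OD600 0.3 in Brucella broth with 10% fetal bovine serum, near pH 6.7. Confine 270 µl with a grease ring on a glass-bottom dish at 37°C.
3. Supply 100 mM HCl through a microinjection needle, initially at 30 hPa.
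4. Take three to five phase-contrast movies of each strain at 30 frames per second, spanning 4–10 seconds before insertion and 10–30 seconds afterward.
5. Express the swimming tracks in each six-frame block as a fraction of the pre-insertion count. The parent should mostly vacate the field in about 10 seconds, while a suitable candidate stays.
6. Establish that the candidate still steers. In urea-depleted medium, deliver 50 mM HCl with 5 mM urea. The parent halts short of the tip, whereas acid-blind cells with intact TlpB approach without leaving a clear zone.

Because short movies could miss responses to long exposure or low background pH, he should describe the gel comparison as a test of losing immediate acid escape.

He should expect ΔtlpA ΔtlpD to stay near the acid and approach the urea mixture, and on that result take it into the gel in place of the TlpB knockout.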